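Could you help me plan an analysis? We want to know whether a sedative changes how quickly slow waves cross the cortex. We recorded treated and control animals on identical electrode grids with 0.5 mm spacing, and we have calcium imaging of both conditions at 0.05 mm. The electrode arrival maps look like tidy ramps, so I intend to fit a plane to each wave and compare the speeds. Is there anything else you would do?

I would first test whether your answer depends on spacing. A coarse grid averages over bends in a wavefront, so arrival-time gradients pointing in different directions partly cancel. The resulting map is smoother and shallower, which reads as a more planar, faster wave. If the sedative changes that fine structure, identical grids will bias your groups unequally and may swap their order. Tidy ramps offer no protection, because the averaging itself can produce them.

1. Choose imaging sessions whose doses match the electrode sessions, since dose affects speed. Keep segments with roughly stationary activity.
2. Find upward transitions in every channel. Filter calcium signals at 0.1–5 Hz and take Hilbert-phase crossings of −π/2. For electrodes, threshold log multi-unit activity using its amplitude distribution. Group transitions close in space and time into waves.
3. Convert each wave's arrival times T into local speeds with v = 1/√((∂T/∂x)² + (∂T/∂y)²). Calculate planarity as P = ‖Σu‖/Σ‖u‖, where u are the optical-flow vectors of the phase at the transitions.
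4. Downsample the movies in stages from 0.05 to 0.5 mm. Rerun detection at every stage, because coarsening also changes which waves are found.
5. Plot speed, planarity, wave count and interwave interval against spacing for both groups. Compare imaging with electrodes at 0.5 mm.
6. Repeat with another detector, such as local minima, since detector bias can also differ between groups.

The speed curves matter most. If one group stays faster as spacing gets finer, the ranking is supported. If the curves cross, report a scale-dependent ranking and describe the electrode values as apparent speeds at 0.5 mm.

Please don't turn the curves into a general correction factor. Evidence for such reversals is limited, calcium is an indirect signal, and resolution may explain only part of any disagreement between your techniques.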